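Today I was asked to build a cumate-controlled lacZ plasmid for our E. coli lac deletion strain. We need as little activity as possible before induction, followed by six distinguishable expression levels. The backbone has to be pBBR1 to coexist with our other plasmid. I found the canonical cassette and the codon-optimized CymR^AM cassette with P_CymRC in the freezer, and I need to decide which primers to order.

Ordinarily I would use the evolved cassette unchanged, but its S110G and A171V substitutions raise background and would crowd my six levels into a narrow dose window. Working in E. coli does not spare me that.

I will order primers to restore both Ser110 and Ala171, keeping P_CymRC and the remaining optimized codons. That should be tighter than either freezer stock. Since repressor abundance could change the order, I will titrate all three on pBBR1 up to about 200 µM cumate and compare solvent-only activity with cells lacking lacZ.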